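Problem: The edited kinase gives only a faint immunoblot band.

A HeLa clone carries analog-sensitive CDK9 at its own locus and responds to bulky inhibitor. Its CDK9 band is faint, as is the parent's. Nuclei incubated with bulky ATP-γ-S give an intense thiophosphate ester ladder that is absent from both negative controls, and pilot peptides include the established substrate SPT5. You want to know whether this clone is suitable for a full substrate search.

Proceed to the full search with the clone as it is. Run at least two replicates, retaining sites present in all of them and absent from the negative controls.

Some knock-ins respond to inhibitor yet transfer too little label in nuclei for mapping. Those call for expressing more analog-sensitive kinase and verifying that it binds its partner. Your intense, specific ladder and recovery of SPT5 show that labeling is already sufficient, however faint the CDK9 band looks. Raising expression would add work and could introduce targets that CDK9 normally leaves alone.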